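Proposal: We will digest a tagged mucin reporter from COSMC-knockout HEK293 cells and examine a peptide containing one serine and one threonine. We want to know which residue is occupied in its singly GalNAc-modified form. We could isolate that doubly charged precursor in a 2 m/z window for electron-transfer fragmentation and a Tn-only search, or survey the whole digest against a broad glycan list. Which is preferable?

Review: A narrow search appears to trust that a disabled pathway makes nothing, when such pathways often retain some output. Here the synthase C1GALT1 remains after its chaperone is lost, and minor core 1 can persist even in peanut agglutinin-negative material. Findings differ among laboratories, so anyone claiming homogeneity should check by searching for Hex1HexNAc1.

Your question, however, concerns one species selected by mass. Its core 1 counterpart would be 162 Da heavier, about 81 m/z away and far outside your window. It may well be in the digest, but it cannot change where GalNAc sits on the molecules you isolate. Take the targeted route, search for HexNAc (+203.0794 Da), and assign the site from fragments that separate the two residues.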